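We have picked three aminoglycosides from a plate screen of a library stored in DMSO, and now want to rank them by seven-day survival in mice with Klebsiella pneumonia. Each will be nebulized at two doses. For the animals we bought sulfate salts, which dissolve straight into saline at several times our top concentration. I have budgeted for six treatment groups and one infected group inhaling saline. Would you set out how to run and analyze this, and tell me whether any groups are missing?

No groups are missing. Extra arms are needed when some candidates must be inhaled in DMSO, because that solvent may alter the benefit of a drug in a dose-dependent way that a sham cannot reveal. Your DMSO was confined to the plate screen. The mice will receive fresh salts dissolved in saline, so you can use the ordinary design with a common vehicle.

1. Fix the primary comparison and humane endpoints beforehand. Choose group sizes from the smallest survival difference that would change your choice of drug.

2. Prepare all six solutions from the purchased powders. Express doses as active drug, using each lot's stated potency, and check that pH and osmolality are suitable for inhalation.

3. Infect the mice from the same preparation and randomize them among the seven groups. If the work takes several sessions, include every group in each session so that daily variation does not favor one drug.

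4. Give the sham saline on the same schedule as the treatments. Match load volume and exposure time, confirm comparable nebulizer output, and clean the equipment between drugs.

5. Have an observer who does not know the assignments monitor the animals through day seven. Count euthanasia at a humane endpoint as an event, using the same rule for everyone.

6. Calculate each benefit as survival in the treated group minus survival in the saline group, with a confidence interval. That single sham is the correct reference for all six arms.

7. Draw Kaplan-Meier curves and fit a survival model with drug, dose and session, allowing the dose effect to differ among drugs if numbers permit. Adjust for the planned multiple comparisons.

You can then rank the three antibiotics directly at the doses tested. Where the estimates are too imprecise to separate two of them, report their order as unresolved.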